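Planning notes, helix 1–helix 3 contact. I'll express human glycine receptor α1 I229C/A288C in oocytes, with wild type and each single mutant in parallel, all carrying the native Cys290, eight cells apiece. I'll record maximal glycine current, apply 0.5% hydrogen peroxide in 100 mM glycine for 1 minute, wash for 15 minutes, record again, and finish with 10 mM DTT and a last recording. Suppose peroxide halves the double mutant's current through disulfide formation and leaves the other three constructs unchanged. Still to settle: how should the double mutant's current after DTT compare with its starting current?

Cys290 sits only two residues from A288C, so it could in principle be the partner for I229C. However, the I229C single mutant contains both Cys229 and Cys290 and is unaffected by peroxide. For that pair to explain the result, A288C would have to rearrange the helix enough to create a new contact. Two residues along an α-helix is about 200° of rotation, which puts 290 on nearly the opposite face from 288. The effect needs both engineered cysteines, so I'll assign the bond to 229–288.

After DTT, the double mutant's current should return to approximately its starting value, roughly twice the post-peroxide current. The 15-minute wash allows recovery from desensitisation but leaves the disulfide intact. DTT at 10 mM should then reduce it and free the helices. Wild type and both single mutants should stay near baseline throughout.

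I'll apply DTT for a few minutes, wash it out before recording, and express each cell's currents relative to its own first response. The expected sequence is about 100%, 50%, then 100%.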